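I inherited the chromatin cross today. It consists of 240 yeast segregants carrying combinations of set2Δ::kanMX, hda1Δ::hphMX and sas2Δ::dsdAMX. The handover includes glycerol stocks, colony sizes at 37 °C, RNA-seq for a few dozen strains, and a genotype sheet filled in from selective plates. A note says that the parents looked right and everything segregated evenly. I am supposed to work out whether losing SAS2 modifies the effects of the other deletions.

Every comparison I need runs through the SAS2 column, and that column came from D-serine plates. Those can misclassify many more strains than G418 or hygromycin, so I will treat it as provisional.

Does the note help? It helps very little, because two parents cannot stand in for eight genotypes, and mistakes in both directions leave segregation even. If sick double mutants fail on D-serine despite carrying the cassette, I could even manufacture an interaction.

My main job is therefore colony PCR at SAS2 on all 240 stocks. I will use one flanking primer with two internal ones, giving different sizes for cassette and native gene, and run both parents and a water control. Blanks get repeated, and double bands get a restreak and ploidy check. For the antibiotic loci, I will sample about 30 varied strains and expand if I confirm errors.

The RNA-seq offers a second check, since deleted genes should show only background signal.

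I have little evidence for predicting our error rate, so I will tabulate conflicts by direction and background, retest single colonies, and model only resolved genotypes.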